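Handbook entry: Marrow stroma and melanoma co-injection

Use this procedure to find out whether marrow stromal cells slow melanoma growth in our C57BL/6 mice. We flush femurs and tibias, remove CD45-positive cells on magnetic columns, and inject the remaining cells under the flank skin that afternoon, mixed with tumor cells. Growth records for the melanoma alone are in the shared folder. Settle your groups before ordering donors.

1. Make 10⁵ stromal cells with 10⁶ tumor cells your primary comparison against tumor alone. Generous doses can hide suppression, which may be clear at one stromal cell per ten tumor cells, slight at equal numbers, and absent at two per tumor cell.
2. Hold tumor cells constant and include ratios of 0, 0.1, 1, and 2. The dose pattern rests on one laboratory's melanoma model, and results elsewhere are mixed, so check it here. Consider 0.03 too, since the optimum could be lower.
3. Allow about twelve mice per group, because tumors vary, and weigh tumors at about two weeks.
4. Include a group given 10⁵ CD45-positive cells in place of stroma, to test whether any added cell would do.
5. If a run at a ratio of 1 or more shows nothing, try 0.1 before changing anything else. Adding stroma or cutting tumor cells would push the ratio further from the useful range.
6. Confirm the best ratio independently, and report null results with their doses, since other doses may behave differently.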